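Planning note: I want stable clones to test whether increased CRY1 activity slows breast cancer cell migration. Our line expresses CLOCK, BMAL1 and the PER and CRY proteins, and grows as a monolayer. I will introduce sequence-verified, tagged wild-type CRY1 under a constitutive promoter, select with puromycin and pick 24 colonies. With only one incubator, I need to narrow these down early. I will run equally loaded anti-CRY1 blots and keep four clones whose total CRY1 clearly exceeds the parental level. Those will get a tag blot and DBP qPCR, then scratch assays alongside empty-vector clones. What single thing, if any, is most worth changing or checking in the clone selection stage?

The step that matters most is the cut from 24 clones to four, because later assays can reject poor clones but cannot recover discarded ones. Sequence verification makes a faulty construct unlikely, DBP qPCR will test whether the tagged protein represses, and several independent clones with empty-vector controls offer reasonable protection against integration effects.

The cut itself assumes that transgenic CRY1 adds to a fixed endogenous amount, so that total protein ranks clones by added activity. However, CRY1 represses CLOCK–BMAL1, which drives the endogenous CRY1 gene, and this line expresses the components of that loop. A working transgene can therefore lower endogenous CRY1 and partly replace it. Such a clone could show nearly parental total protein while repression, now supplied constitutively, no longer relaxes as it normally would. It would be discarded despite having a relevant change in activity.

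The error can also run the other way. Endogenous CRY1 varies between clones and with circadian phase, which feeding or passaging can reset. A puromycin-resistant colony with little transgene expression could thus pass on a single blot. Very strong expressers would still exceed the parental level despite feedback, so the screen could succeed, but it would favour extreme doses or clones in which feedback is weak. Equal loading corrects none of this, and unless the tag clearly separates the two bands, anti-CRY1 cannot show which gene supplied the signal.

The tag reports the transgene directly, and that blot is already planned, so moving it forward needs no extra incubator space.

Selecting on total CRY1 carries a real risk of discarding useful clones and keeping misleading ones. The change most worth making is to screen all 24 with the anti-tag blot and keep four with clear, full-length expression, even if their total CRY1 looks parental. The planned DBP qPCR, on samples harvested at a matched time after feeding, should then establish increased activity before the scratch assays.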